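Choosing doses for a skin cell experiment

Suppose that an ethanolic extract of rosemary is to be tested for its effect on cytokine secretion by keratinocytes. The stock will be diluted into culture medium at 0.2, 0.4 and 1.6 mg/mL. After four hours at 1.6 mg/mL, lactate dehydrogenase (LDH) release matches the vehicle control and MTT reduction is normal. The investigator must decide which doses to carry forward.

Such readings arise from whatever actually reaches the cells. Hydrophobic constituents may precipitate at high doses, so the top dose can look harmless while a quarter or an eighth of it damages membranes, even with normal early MTT. Evidence for this is limited, so test your extract. Measure LDH across twofold dilutions from 1.6 to 0.025 mg/mL at constant ethanol. Calculate release as 100 × (treated − vehicle) / (full lysis − vehicle), and accept only doses below the lowest that exceeds 10%. Also centrifuge cell-free mixtures: a percentage absorbance loss that grows with dose indicates precipitation.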